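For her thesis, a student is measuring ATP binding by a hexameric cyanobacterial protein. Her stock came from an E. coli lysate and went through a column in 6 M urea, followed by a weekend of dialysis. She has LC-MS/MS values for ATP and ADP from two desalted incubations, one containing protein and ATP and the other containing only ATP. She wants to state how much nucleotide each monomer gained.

**Why is the difference between her two samples insufficient?**

It corrects for free nucleotide that passed through desalting, but still includes anything the hexamer kept from E. coli. Denaturation and long dialysis do not ensure an empty protein. Inherited ATP would inflate binding, while inherited ADP would resemble hydrolysis product.

**What should she run and calculate?**

She should repeat both incubations alongside the same stock without ATP and a buffer sample, processing all four identically. For each nucleotide, total occupancy is (protein with ATP − ATP only)/monomer, and baseline occupancy is (protein without ATP − buffer)/monomer. All quantities are moles, and each denominator is that sample's recovered protein. The gain is total minus baseline. She reports all three and trusts the gain only when it exceeds replicate uncertainty.

**When could she leave out the correction?**

She could omit it once her measured baseline proves negligible relative to her signal. Retained amounts are probably small, making them most important when binding is low, but too little is known to borrow a value from another protein or preparation.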